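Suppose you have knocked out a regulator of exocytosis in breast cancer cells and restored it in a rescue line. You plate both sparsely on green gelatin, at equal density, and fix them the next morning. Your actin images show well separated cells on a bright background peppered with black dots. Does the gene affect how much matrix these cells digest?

Score two things. Outline the cells using actin, and divide spots beneath them by the number of degrading cells. Then divide spots outside them by cell-free area, checking against a coverslip without cells. Protease released on vesicles can digest distant gelatin, and that activity may change far more. Looking only under cells misses it, while pooling dilutes it. Moving cells also leave footprints, so track both lines on this same gelatin. If the line with more distant spots is no faster, extra travel is unlikely, though establishing secretion needs direct evidence.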